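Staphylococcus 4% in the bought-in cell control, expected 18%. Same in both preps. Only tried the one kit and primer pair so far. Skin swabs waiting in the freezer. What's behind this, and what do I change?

My best bet is incomplete lysis, since Staphylococcus has a tough wall. Other Gram-positives being low would support that. I'd try 0.1 mm beads for three 60-second bursts at 6 m/s, cooling between, and fall back on a lysostaphin pretreatment for 30 minutes at 37°C.

Primer bias comes next. Running the supplier's matching DNA standard alongside will separate the two: if that reads correctly, it's extraction or, less likely, the cell mix itself. If it's also low, I'll try other primers, probably V1-V3, which suits skin. If nothing helps, I'd try a second kit and another supplier's cell control, since some mixes miss their stated composition even with sound methods.

First, though, I should check that 18% is the 16S-adjusted figure, and that the missing reads aren't sitting under Staphylococcaceae.

The swabs stay frozen until a cell control containing Staphylococcus passes and a few spare swabs, extracted with a blank, give usable DNA.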